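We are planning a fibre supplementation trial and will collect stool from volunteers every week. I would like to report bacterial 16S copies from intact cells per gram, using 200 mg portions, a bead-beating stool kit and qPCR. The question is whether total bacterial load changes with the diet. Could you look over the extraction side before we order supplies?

Pilot a cell-separation step first. In soil, compost, sludge and sediment, freshly added bacteria yield less DNA on average if the sample is bead-beaten whole. That has not been established for stool, resident bacteria or your kit, and even in those materials labs get differing results.

The sludge recipe is a reasonable one to try. Wash 200 mg in 1800 µL of PBS with 5 mM EDTA for 5 minutes. Follow with 200 µL of 0.125% trypsin for 5 minutes, adding 50 µL of 0.125% trypsin inhibitor for 5 more. After each wash, spin for 10 minutes at 500×g and save the supernatant. Pellet the pool for 30 minutes at 10,000×g, spinning at 4 °C throughout.

From one homogenised stool, lyse three pellets alone and three with their solids. Also lyse three portions whole, washed beforehand so that free DNA does not count in their favour. Run native 16S qPCR with a dilution to catch inhibitors.

Take the better separated version into the trial if it beats whole lysis. If it does not, order your usual supplies.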